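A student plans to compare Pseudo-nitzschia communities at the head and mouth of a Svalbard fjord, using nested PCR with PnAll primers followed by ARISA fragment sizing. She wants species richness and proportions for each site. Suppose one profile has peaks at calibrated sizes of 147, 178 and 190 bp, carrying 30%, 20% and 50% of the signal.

Question 1. Can she report three species?

Not from size alone. In Alaskan seawater and sea ice, these primers also amplify Fragilariopsis oceanica, giving a common 190 bp peak that inflates richness if counted. Its frequency in other polar regions isn't established, so she should not assume Svalbard lacks it. She should sequence her common peaks and classify them before counting.

Question 2. If sequencing identifies P. obtusa, P. arctica and F. oceanica, respectively, what should she calculate?

She should first try using only confirmed targets in both the count and the denominator. Richness is two, and the proportions are 30/50 = 60% and 20/50 = 40%. Using all peaks halves both proportions, although their ratio stays 3:2.

Question 3. How can she tell whether this affects the fjord comparison?

She should calculate both versions at both sites. If the values and the contrast barely move, her conclusion holds either way. She then presents the restricted figures as confirmed species only, with F. oceanica and any unassigned peaks each given as a share of total signal.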